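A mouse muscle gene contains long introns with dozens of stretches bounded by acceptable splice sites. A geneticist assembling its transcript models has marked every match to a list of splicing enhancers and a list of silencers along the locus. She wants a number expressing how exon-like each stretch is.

Motif coverage reflects regional composition plus any selection for splicing. A candidate's covered fraction, E, mixes the two, so it can mislead alone. Its flanks' covered fraction, F, shares the regional contribution, so E − F stays near zero for typical pseudo-exons. Dividing by max(E, F) bounds the score between −1 and 1, with 0/0 set to zero. Genuine exons tend toward positive values for enhancers and negative values for silencers.

To exclude splice signals, measure E without three bases at either end, and F over 100 bases per side, starting beyond 20 upstream and 6 downstream. Verify this human-derived score on annotated mouse exons.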